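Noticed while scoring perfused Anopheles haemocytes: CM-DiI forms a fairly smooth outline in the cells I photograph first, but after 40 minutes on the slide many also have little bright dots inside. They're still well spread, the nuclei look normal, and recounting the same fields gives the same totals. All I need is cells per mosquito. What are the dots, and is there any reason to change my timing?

The dots are most likely labelled membrane that the cells have taken into endosomes, which is normal for CM-DiI in living haemocytes. With healthy-looking cells and unchanged totals, there is no reason to alter your timing.

Keep counting each nucleus with associated label as one cell, whether the red signal is smooth or dotted, and don't let the slide dry out. If you ever need crisp outlines for a figure, take those photographs first, or fix with 4% formaldehyde for 10 to 15 minutes once the cells have attached.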